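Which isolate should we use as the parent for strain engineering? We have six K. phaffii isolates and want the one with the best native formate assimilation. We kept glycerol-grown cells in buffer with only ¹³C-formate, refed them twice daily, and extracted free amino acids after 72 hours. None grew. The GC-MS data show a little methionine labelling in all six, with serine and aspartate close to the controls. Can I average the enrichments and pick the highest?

Repeat the labelling with a harvest near 24 hours before choosing. Resting cells on formate alone can lose free-metabolite label despite refeeding, probably because they starve and unlabelled biomass carbon dilutes the pools. Methionine can be spared, so your ranking may partly reflect label retention. At each feed, calculate formate consumed per hour per unit cell density, and harvest sooner if that drops sharply. Then compare decreases in M+0 against unlabelled controls. The timing is only loosely established, so include another 72-hour sample to measure each isolate's loss.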